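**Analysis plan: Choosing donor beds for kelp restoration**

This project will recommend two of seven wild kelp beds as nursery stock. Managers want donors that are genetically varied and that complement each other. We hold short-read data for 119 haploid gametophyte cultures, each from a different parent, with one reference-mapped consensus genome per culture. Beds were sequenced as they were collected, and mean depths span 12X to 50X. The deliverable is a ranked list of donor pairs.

A hasty ranking could reward the beds that received the most sequencing, because shallow genomes appear too alike even when nearly complete. Restricting analysis to sites called in almost all cultures would not rescue it. Variable sites are the likeliest to fail, so the depth trend could fade while most of the variation we need disappears. We will therefore control depth through our choice of cultures.

**Distances.** Within each genome, we will exclude reads with mapping quality under 20, consensus calls with quality under 30, heterozygous calls, bases within 5 bp of indels, and long tracts shared with relatives. Pairwise distance will equal differences divided by all sites called in both cultures, whether variable or invariant.

**Inclusion.** We will plot depth against reference distance and against mean distance to a fixed panel roughly equally related to every bed. The point where these curves level off will be our minimum depth. Evidence for this approach comes mainly from one animal species, so our own plots must set the threshold.

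**Estimates.** Among qualifying cultures, we will average distances within beds (π) and between beds (Dxy), by chromosome arm where arms are known. A bed with fewer than two qualifying cultures will receive only a relative score: its π divided by that of comparably sequenced cultures from one well-sampled bed, over matching regions.

**Checks.** We will redraw the plots after selection. Should the residual effect rival differences among beds, we will multiply distances by f(standard depth)/f(observed depth), where f is the fitted curve. Any completeness requirement will be tightened gradually and rejected if the polymorphic fraction, π, or reference distance falls. We will also rerun estimates without any admixed tracts or inverted chromosomes.

**Decision.** Donor pairs will be ranked by mean π, with higher Dxy separating close candidates. Promising beds with only relative scores will be sequenced further. Absolute values will be flagged as possible underestimates.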